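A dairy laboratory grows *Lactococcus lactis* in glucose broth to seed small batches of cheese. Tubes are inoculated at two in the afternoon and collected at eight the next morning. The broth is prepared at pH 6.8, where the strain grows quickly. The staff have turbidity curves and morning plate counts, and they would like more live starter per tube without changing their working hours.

Picking the broth with the steepest growth curve would confuse early speed with the number of cells alive at eight o'clock. To see why, follow the culture through the night.

An inoculum N₀ grows at rate μ after a lag L, reaching a peak density K at about

t = L + ln(K/N₀)/μ.

If cells then die at an average rate d, the live count at a later harvest time T is

N = K × exp[−d(T − t)].

Faster growth only makes t earlier, which lengthens the decline. What matters most is the height of the peak and the loss after it.

Lactococci turn glucose into acid, which can both limit K and increase d. Extra base absorbs some of that acid. A higher starting pH can therefore raise N even while slowing early growth, until the start is so alkaline that the culture cannot grow up in time. Since these terms are unknown, measure N directly.

1. Autoclave and cool the broth. Adjust portions to pH 6.8, 7.5, 8.5 and 9.0 with 1 M NaOH, equalize their volumes, and filter at 0.22 µm. This order avoids heating sugar in alkali.
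2. Inoculate equally and incubate as usual.
3. At 18 hours, record the pH and plate dilutions. Turbidity cannot give N because dead cells also scatter light.
4. Calculate N = colonies × dilution factor ÷ ml plated.
5. Do this on three separate days and keep the start with the highest mean count.

The gain can be substantial. *Haemophilus influenzae* grows well in supplemented brain-heart infusion started at pH 9.0, yielding about four times the 18-hour live count of a pH 7.5 start. Neither that pH nor that gain is established for this starter, so its own plates must decide.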